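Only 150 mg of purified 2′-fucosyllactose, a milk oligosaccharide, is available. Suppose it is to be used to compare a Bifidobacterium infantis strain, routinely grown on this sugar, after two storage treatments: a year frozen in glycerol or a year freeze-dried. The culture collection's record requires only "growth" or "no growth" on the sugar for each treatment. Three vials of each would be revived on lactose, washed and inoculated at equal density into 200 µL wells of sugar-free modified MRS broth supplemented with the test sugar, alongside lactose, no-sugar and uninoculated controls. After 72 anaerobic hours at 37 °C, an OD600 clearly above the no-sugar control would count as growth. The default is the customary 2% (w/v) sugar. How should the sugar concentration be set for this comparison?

The first constraint is supply. At 2% (w/v), a 200 µL well contains 4 mg of sugar. Six vials tested once need 24 mg. Even triplicate wells for every vial, plus three uninoculated wells, need only 84 mg, leaving ample allowance for preparation losses. Scarcity does not require a lower concentration.

OD600 registers turbidity, so the next question is whether turbidity could arise without use of 2′-fucosyllactose. Growth on broth components or stored reserves also appears in the no-sugar control, washing removes revival lactose, and uninoculated wells reveal precipitate or contaminated medium. A fermentable impurity of even 1% in the purified sugar would supply only 0.02% substrate, supporting little biomass beside that expected from the main sugar. Dilution would not improve that proportion.

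Conversely, capable cells might give no turbidity. The sugar contributes about 41 mM, a smaller osmotic load than the roughly 110 mM glucose in ordinary MRS, and the strain is routinely grown on it. Storage injury could lengthen the lag, but revival on lactose, equal inocula and 72 hours of incubation allow for recovery, while the lactose wells expose a failed inoculum. Acidification may halt growth before the sugar is exhausted, but only after the culture has become clearly turbid.

Such a plateau could conceal differences in rate or yield between frozen and freeze-dried stocks. The record, however, asks only whether each grows, so those differences cannot alter the entry. Reducing the sugar would save material that is already sufficient while potentially narrowing the margin over the no-sugar control.

The concentration should therefore remain at the customary 2% (w/v), with the comparison run as planned.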